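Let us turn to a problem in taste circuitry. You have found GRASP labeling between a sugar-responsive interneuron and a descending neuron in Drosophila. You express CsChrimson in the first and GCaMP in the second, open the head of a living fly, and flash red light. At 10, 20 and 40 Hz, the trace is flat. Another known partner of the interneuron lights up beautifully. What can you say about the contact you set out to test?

You can say little so far, because inhibition in a living brain can swallow the entire response at every frequency you tried. Bathe that brain for 15 minutes in 150 µM picrotoxin plus 50 µM CGP54626, blocking GABA-A, glutamate-gated chloride and GABA-B receptors. Stimulate again while imaging the dendrites, and try 300 µM picrotoxin too. These doses are starting points. Disinhibited neurons become spontaneously active, so demand a light-locked rise that is missing from identically drugged flies lacking retinal. Such a rise supports a suppressed pathway, though not necessarily a direct one. Another flat trace settles nothing.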